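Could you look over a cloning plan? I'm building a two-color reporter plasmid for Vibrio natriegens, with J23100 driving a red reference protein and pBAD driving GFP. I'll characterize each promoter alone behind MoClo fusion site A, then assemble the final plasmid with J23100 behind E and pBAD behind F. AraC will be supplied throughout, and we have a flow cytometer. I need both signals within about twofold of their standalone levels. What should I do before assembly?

Allow time to insulate both promoters. On E. coli plasmids, swapping the four-base scar upstream can change expression more than tenfold. Among sites A, E, F and G, you have picked the weakest for each promoter. That isn't established in Vibrio, but your standalone values may not carry over.

Compare each reporter in its original and intended positions in Vibrio, with one backbone and the real upstream neighbor. Run triplicates and a nonfluorescent blank, with pBAD induced and uninduced. This tells you whether moving matters, without identifying a cause.

If the shifts exceed your tolerance, take the standalone levels as targets. Insert 36 random bases between each scar and promoter by inverse PCR, using two phosphorylated primers with 18 degenerate bases at each 5' end, and blunt-ligate. Screen about two 96-well plates per promoter by cytometry, measuring pBAD in both states. Retest and sequence matches, and keep each spacer with its promoter.

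If the shifts are tolerable, assemble without spacers. In either case, accept the plasmid only after measuring both colors from it in Vibrio.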